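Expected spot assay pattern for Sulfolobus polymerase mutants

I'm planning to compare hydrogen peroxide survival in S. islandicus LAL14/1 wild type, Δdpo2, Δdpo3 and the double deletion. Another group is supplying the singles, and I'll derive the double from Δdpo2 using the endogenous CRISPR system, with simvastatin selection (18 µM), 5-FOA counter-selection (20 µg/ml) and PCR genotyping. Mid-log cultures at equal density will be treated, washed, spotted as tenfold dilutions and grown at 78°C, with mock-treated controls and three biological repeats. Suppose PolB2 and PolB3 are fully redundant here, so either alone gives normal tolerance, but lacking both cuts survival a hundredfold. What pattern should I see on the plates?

Under full redundancy, each single mutant retains a polymerase that supplies normal tolerance, so only the double deletion loses protection. A hundredfold loss corresponds to two steps in a tenfold dilution series. Two things could obscure that pattern.

The first is the extra round of strain construction. Because 5-FOA selects against pyrEF function, the double mutant will be a uracil auxotroph, either because its parent already was or because a spontaneous mutant was selected. PCR at the polymerase loci would not distinguish these. With the usual pyrEF-deleted host, its matching parent as wild type, and uracil in all media, this makes no difference. A general growth defect large enough to mimic two logs of killing would also be obvious in the mock-treated spots.

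The second is the effective peroxide dose. Peroxide is consumed by cells and decomposes in hot medium, particularly with trace iron, so exposure may be lower than intended. Equal cell densities and a shared medium make this similar across strains, and washing limits carryover. It would hide the difference only if there were almost no damage, or if killing were so severe that every strain fell below detection. A short dose range covers both possibilities.

The mock-treated rows should therefore look alike for all four strains. After peroxide, wild type, Δdpo2 and Δdpo3 should fade out at the same dilution, while the double mutant should fade out about two spots earlier. For example, if the first three give their last colonies at 10⁻⁴, the double should give its last at about 10⁻², with that spot resembling their 10⁻⁴ spots. The undiluted spots may all look confluent, so the comparison is best made where individual colonies appear.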